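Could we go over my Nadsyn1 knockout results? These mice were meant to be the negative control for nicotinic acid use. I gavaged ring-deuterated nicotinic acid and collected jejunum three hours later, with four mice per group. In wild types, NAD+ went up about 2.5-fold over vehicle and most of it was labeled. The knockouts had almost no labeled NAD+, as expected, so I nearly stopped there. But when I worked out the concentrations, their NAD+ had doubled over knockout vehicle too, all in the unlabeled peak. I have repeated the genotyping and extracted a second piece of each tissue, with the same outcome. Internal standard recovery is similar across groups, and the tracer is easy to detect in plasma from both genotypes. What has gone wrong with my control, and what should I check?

Your control probably worked: almost no labeled NAD+ means the Nadsyn1 route is blocked. The unlabeled doubling looks like real synthesis through a bypass, though four mice per group warrants an independent repeat.

- My first guess is base exchange. Nicotinic acid riboside (NAR) builds up behind the block, and BST1, abundant in small intestine, can swap its labeled ring for endogenous nicotinamide. The resulting unlabeled NR becomes NAD+ without Nadsyn1. Measure NAR, nicotinamide, NR and NMN, labeled and unlabeled, in jejunum. More labeled NAR and unlabeled NR would support this.
- Otherwise, salvage from unlabeled precursors may have increased, so check plasma and any gut contents. A plasma rise suggests a systemic source, while a luminal rise suggests microbes or secretion.
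- NAD+ consumption may have slowed. Labeled NaMN and NaAD should accumulate behind the block and might affect consuming enzymes. Lower ADP-ribose would be a hint, but a turnover measurement is the proper test.
- The dose and vehicle may differ in another way. Check pH, feeding and collection time, and assay the dosing solution for unlabeled nicotinamide or NR, although doubling the pool would take substantial contamination.

First, compare absolute unlabeled and total NAD+ across all four groups. That shows whether wild types share the effect, and whether a low knockout baseline exaggerates it.

Then repeat with pH-matched vehicle, with and without the NAMPT inhibitor FK866, sampling the same jejunal segment. Losing the rise would show dependence on salvage, while persistence points toward base exchange, other NR use or slower breakdown. Proving that BST1 is responsible would require the rise to disappear when it is also removed. You can still use these mice as a control for ring incorporation, but not for total NAD+.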